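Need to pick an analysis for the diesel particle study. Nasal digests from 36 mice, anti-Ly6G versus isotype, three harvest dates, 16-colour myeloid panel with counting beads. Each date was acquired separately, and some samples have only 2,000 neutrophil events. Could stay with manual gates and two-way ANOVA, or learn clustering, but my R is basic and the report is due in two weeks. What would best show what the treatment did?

Stay with manual gates. Absolute counts will show the treatment effect best, and clustering across three acquisition dates risks finding batch effects.

Analyse log counts by ANOVA with treatment and harvest date, adding diesel exposure and its treatment interaction if you have unexposed mice. If dates are different timepoints, include treatment by date, noting that time and batch are confounded. Plot every mouse and report fold changes with 95% confidence intervals.

Make neutrophils the primary outcome and apply Holm correction to other populations. Two thousand events gives about 2% counting error, which is plenty. Check that your gate doesn't rely on surface Ly6G, which the treatment masks.

If your panel includes Siglec-F, also report Siglec-F+ and Siglec-F− neutrophils separately for each date, excluding eosinophils. Nasal Siglec-F+ cells may deplete more consistently, which totals hide. This isn't established for diesel, so check both against isotype.

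Compare marker intensities on surviving neutrophils within each date. If they shift, try FlowSOM through FlowJo afterwards, which needs no coding.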